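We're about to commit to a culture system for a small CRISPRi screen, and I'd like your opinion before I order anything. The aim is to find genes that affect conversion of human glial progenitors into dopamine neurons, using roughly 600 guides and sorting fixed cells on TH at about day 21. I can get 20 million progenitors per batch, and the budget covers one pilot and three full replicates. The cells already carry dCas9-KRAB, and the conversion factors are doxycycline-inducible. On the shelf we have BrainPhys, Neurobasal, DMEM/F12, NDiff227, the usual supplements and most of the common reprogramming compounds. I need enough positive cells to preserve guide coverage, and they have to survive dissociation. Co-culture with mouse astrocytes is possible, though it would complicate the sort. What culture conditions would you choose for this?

I would use a 2D monoculture in Neurobasal with B27, on polyornithine and laminin with fibronectin, without CHIR99021, SMAD inhibitors or valproate. That cocktail helps fibroblasts, but in glial progenitors NDiff227 plus the cocktail can give roughly tenfold fewer TH cells, which would wreck your coverage. Both the base and the additives matter, especially CHIR, even briefly. The compounds can also mask hits in the pathways they target, and valproate may weaken KRAB repression.

A monolayer is easier to dissociate than spheroids. Skip the astrocytes, and save BrainPhys for functional follow-up, since you need yield more than mature firing.

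Plate at about 50,000 cells per cm² and induce with 2 µg/ml doxycycline in glial medium, switching to B27/Neurobasal two days later and keeping doxycycline throughout. Include 10 ng/ml GDNF, 10 ng/ml NT-3 and 0.5 mM db-cAMP. Half feed every two to three days, adding 1 µg/ml laminin weekly.

The best medium may vary with your line and factors (I am assuming ASCL1, LMX1A and NURR1 with REST knockdown). Spend the pilot comparing B27/Neurobasal with N2 in DMEM/F12 and Neurobasal, each with no cocktail, cocktail minus CHIR, or full cocktail (2 µM CHIR99021, 10 µM SB431542, 100 nM LDN193189 and 1 mM valproate for two weeks). Check knockdown of a control gene at day 21, and judge each arm by TH-positive cells actually recovered from the sorter, since general neuronal markers can look alike across media. Keep astrocytes as the last resort for poor survival.

Aim for 300,000 sorted TH-positive cells per replicate, or 500 per guide. Transducing 20 million cells at an MOI of 0.3 leaves about 5 million after selection. Assuming 10% conversion and 30% overall recovery, that gives only 150,000, so plan on a doubling or two during the week before induction, which also lets knockdown establish. If you still fall short, pool batches or trim the library.

Harvest with papain and DNase, triturate gently, and add a fixable viability dye before fixation. Use low-binding tubes and BSA to limit losses. Sequence TH-positive, TH-negative and pre-induction samples to help separate conversion from survival and growth effects, since unconverted glia keep dividing in this medium. Include about 50 non-targeting guides and guides against TH as controls. Take the pilot all the way through crosslink reversal and guide PCR, because fixed-cell DNA recovery can quietly cost you your coverage.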